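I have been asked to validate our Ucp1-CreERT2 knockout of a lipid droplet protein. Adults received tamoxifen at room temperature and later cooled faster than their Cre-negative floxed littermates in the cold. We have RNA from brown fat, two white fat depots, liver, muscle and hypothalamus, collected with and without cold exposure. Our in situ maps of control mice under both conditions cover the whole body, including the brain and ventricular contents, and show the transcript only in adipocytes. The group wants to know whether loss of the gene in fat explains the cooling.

First I should decide whether qPCR on these samples is enough. It falls short when a driver deletes a working gene in a structure nobody collected. Ucp1-CreERT2 can recombine a reporter in a small fraction of choroid plexus cells, although the evidence is limited, and normal hypothalamic RNA would not reveal that. For a widely expressed gene, I would survey a fluorescent reporter cross before choosing tissues.

Our maps, however, include the ventricular contents and show expression only in adipocytes. A recombined choroid plexus cell would have no detectable transcript to lose. The ordinary panel suits this gene, so I will go ahead.

1. I will use an assay with one primer inside the floxed exon, so that a shortened transcript cannot pass for an intact one.
2. I will check amplification efficiency, run controls without reverse transcriptase, and choose reference genes that stay stable in the cold.
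3. I will compare knockouts with tamoxifen-treated Cre-negative littermates within each tissue and temperature. The fraction of transcript remaining is 2^(−ΔΔCt), with each mouse counted as one replicate.
4. I will examine both white depots after cold exposure. Browning need not bring deletion, because Cre and tamoxifen must be present together, but the measurement decides whether I can name brown fat alone.
5. I will run liver, muscle and hypothalamus alongside them. Wherever controls have no signal, I will report the transcript as undetected and omit the fold change.

If the transcript falls in brown fat and holds in white fat, I will report that and attribute the faster cooling to loss of the gene in brown adipocytes. If a white depot also loses it, I will include that depot in the claim. I can set up the plates with the RNA we already have.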